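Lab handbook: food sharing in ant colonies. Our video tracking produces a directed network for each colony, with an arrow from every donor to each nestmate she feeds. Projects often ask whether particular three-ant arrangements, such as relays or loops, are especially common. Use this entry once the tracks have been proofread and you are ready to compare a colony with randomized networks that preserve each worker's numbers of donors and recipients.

1. Decide between count and concentration beforehand, and record both. Concentration divides by all connected trios, a total that randomization changes, so the two can point opposite ways.

2. Always run at least four seeds, saving each network's counts. Edge switching can stay among similar networks, making even a long run overconfident.

3. Compare histograms, means, standard deviations and verdicts, because a stuck run can look fine alone. If they differ, add switches before and between samples. Record persistent differences as unresolved significance.

4. Compute p = (b + 1)/(N + 1), where b of N networks equal or exceed the colony's value. Normal approximations can fail on skewed counts.

5. Distrust values below roughly (1 + 2Σρ)/N, with ρ the autocorrelation at each lag, because correlated samples limit resolution.

6. Apply Bonferroni across arrangements and correlate their counts, since several may reflect one feature.

7. Log the statistic, settings, fold enrichment, p-value and between-run range. Readers need these because nobody knows how often ant networks are affected.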